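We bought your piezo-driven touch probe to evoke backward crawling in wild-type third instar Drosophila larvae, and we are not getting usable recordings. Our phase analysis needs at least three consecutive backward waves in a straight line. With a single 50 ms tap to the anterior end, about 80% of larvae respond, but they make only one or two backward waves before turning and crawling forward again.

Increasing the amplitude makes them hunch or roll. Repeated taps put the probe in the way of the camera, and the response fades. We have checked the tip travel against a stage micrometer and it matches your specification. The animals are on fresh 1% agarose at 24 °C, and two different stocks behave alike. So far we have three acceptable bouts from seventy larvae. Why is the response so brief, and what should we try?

One or two backward waves followed by a turn is the normal response to a brief tap, so your probe and larvae are probably fine. Once contact ends, the animal has no reason to keep retreating. Harder taps recruit hunching and nociceptive rolling, and repeated taps cause habituation. You need a gentle stimulus that persists, such as a tie around the thorax.

I would try these in order:

- Tie a single filament of dental floss around the thorax, ahead of the first abdominal denticle band, trim the ends and leave it on. The constriction induces bouts of about three to ten backward waves with no probe in view. Pilot the tightness, aiming to indent without cutting or stopping peristalsis. Wait 30 seconds, film for one to two minutes and select straight bouts, since reversing larvae often bend. Measure only abdominal segments and report the crawling as constriction-induced, as its speed may differ from spontaneous reversals.
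- If turning remains a problem, confine the larva in a straight channel. Cast 2% agarose over a capillary about 1 mm across, matched to body width, and cover the groove with a coverslip, keeping it damp but not flooded. Let the larva meet a dead end, or bring a fine nylon filament along the channel and hold it lightly against the head as it retreats. This also keeps hardware out of the camera's view.
- For no contact, keep a bright blue spot on the head for five to ten seconds and film in infrared through a long-pass filter. Light also provokes turning, so it works best in a channel.

Compare the methods on ten fresh larvae each, scoring the fraction that give three straight waves. Allow two minutes between trials and stop at about three trials per animal. Aim for five waves so you can discard the first, which often overlaps the hunch. Record any forward comparisons before tying and in the same arena, because confinement can change timing.

If the yield stays low and transgenic animals are acceptable, activating the mooncrawler descending neurons with CsChrimson is an established way to drive backward crawling. It requires red light and food containing about 0.5 mM all-trans retinal.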